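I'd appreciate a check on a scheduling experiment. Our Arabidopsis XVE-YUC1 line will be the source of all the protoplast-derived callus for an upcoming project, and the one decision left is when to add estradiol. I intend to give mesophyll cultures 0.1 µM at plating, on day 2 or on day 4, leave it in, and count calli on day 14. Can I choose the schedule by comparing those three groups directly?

You can, and the direct comparison is the right one.

This line needs a wild-type comparator when the aim is to measure what the transgene contributes. Its protoplasts form callus more often than wild type even when uninduced, so a comparison with its own vehicle wells misses part of the picture. Your only decision is which schedule to use within the line. The uninduced advantage, whatever its origin, is common to all three groups and does not distort their ranking.

1. **Start all groups from one suspension.** Plate equal numbers of viable protoplasts in the medium intended for the project, with several wells for each schedule.
2. **Randomize the positions.** This keeps evaporation or uneven temperature from favoring one induction day.
3. **Equalize the handling.** On each of the three dosing days, give estradiol to the group that is due and matching vehicle to the others. Choose stock strengths so that every well finishes at 0.1% DMSO and 0.1 µM estradiol.
4. **Count everything 14 days after plating.** Decide beforehand what qualifies as a callus, conceal the group labels, and express the counts per viable cell plated.
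5. **Repeat with fresh isolations.** Average the wells for each schedule, then compare schedules within each isolation. Treat the isolation as your unit of replication.
6. **Select the consistent winner.** If two schedules are too close to separate, take the one that suits your working week.

In Col-0 cultures supplied with auxin and cytokinin, expect the day 4 schedule to give more callus than induction at plating. It both starts later and shortens exposure, so the benefit belongs to the schedule as a whole. Run your three groups, then write the winning start day and its exposure length into the project protocol together.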